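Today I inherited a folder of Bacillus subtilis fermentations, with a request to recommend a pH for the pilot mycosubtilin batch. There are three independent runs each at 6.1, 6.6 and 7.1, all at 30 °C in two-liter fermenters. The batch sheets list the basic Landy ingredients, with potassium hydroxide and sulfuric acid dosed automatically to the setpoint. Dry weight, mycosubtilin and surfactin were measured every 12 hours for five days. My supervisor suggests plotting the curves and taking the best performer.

My first step is to check what held the pH, because that determines whether I can trust the ranking. Flask screens often use MES at the acidic end and MOPS above it, and 100 mM MES can leave a culture making only a small fraction of its usual lipopeptide. How general that is remains uncertain, but with flasks I'd use MOPS alone and test any other buffer against it at matching pH.

These sheets show automatic acid and base dosing, with no MES or MOPS in the medium. Buffer suppression cannot explain a difference here, so my supervisor's approach is right. I have no reason to calculate buffer capacity or request extra buffer controls.

Second, I'll look through the controller records to see that each run stayed near its setpoint. I'll also check oxygen supply and any foam overflow, since foam can carry lipopeptides out of the broth.

Third, I'll plot biomass and both products for every run over all five days. Mycosubtilin can crest and then drop, and surfactin may do most of its accumulating after the second day. The existing schedule should show both behaviors. If a curve is still rising at the end, I'll say that its maximum wasn't reached.

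Fourth, I'll work out specific productivity for each interval by dividing the change in titer by the mean dry biomass concentration and by 12 hours, allowing for dilution by titrant. I'll calculate the mycosubtilin-to-surfactin ratio too, since the purification team will care about it.

Fifth, I'll compare the three setpoints using the fermentations as replicates and show the spread alongside each mean. If two settings are too close to distinguish, I'll favor the earlier or cleaner harvest.

Finally, I'll recommend one pH and a harvest window, described as the best of the settings tested. If 6.1 comes out poorly, I'll report that this strain produces less at 6.1 under these conditions.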